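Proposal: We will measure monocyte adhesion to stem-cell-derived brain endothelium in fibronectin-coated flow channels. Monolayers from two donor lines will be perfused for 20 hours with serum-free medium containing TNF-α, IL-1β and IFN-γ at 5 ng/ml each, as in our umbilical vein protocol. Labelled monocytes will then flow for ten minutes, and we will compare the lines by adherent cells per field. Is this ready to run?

Review: The exposure was worked out in one cell type and is being handed to another. If it exceeds what the new cells can bear, the assay will record their deterioration under the name of the intended effect. Something similar happens in axon regrowth experiments, where an inhibitory protein fragment that suits short assays kills neurons over longer ones, and the dead are scored as failing to regrow.

Here, monocytes per field would depend on how much endothelium remains. Counts might fall as the layer thins, or rise as monocytes stick to exposed coating. Either way, a difference in survival between your lines could be reported as a difference in adhesiveness.

I can't say that this will happen under flow with your donors. However, serum-free EECM-BMEC-like brain endothelium on static nanomembrane chips loses cells overnight at 50 to 100 pg/ml each, just one or two percent of your dose. Most barriers fail at 25 pg/ml, while 10 suffices for activation. The cause hasn't been established. Please first run 0, 1, 10, 25, 50 and 100 pg/ml in each line, at your intended flow and duration. Inspect the entire channel live, then measure ICAM-1 and count nuclei. Proceed at a dose that activates both lines and leaves both confluent.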